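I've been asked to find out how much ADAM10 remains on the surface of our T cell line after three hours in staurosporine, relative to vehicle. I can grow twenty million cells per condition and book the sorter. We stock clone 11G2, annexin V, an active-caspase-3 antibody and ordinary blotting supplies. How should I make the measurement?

Simply staining would stake everything on one epitope, in cells whose surfaces are being reorganised. If an epitope gets tucked away, the antibody reports loss regardless of how much protein remains. I'm reminded of autopsy brain, where a standard antibody misses the synaptic protein PSD-95 that other clones still find, possibly because its site changes or is covered after death.

My vulnerable group is the treated one, which will expose phosphatidylserine. I could end up describing a disappearance that never occurs.

In fact, 11G2 barely stains apoptotic T cells although their ADAM10-dependent shedding goes up. The lipid probably brings its epitope too near the membrane, so this clone alone can't give me the ratio.

I'll sort intact annexin V-positive and negative cells, confirming caspase status in aliquots. Equal numbers get membrane-impermeant biotin on ice. Then I'll quench, lyse, capture with streptavidin and compare mature ADAM10 on a denaturing blot, with no-biotin and cytosolic-protein controls.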